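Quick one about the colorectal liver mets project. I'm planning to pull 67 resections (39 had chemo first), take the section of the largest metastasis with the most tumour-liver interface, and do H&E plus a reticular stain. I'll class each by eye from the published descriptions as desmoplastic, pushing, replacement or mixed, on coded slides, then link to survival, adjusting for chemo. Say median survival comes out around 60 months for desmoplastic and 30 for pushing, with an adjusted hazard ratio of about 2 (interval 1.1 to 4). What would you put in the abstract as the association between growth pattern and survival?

Suppose this association later proved wrong, despite the coded slides and adjustment. I'd look first at the classification, because coding hides outcome but doesn't make my eye accurate. Still, these patterns rest on concrete features: a fibrous rim separating tumour from liver, compressed liver plates without that rim, or tumour cells continuing along preserved plates. The reticulin stain makes these easier to distinguish. Disagreement should mostly concern mixed cases and pushing versus replacement, while the desmoplastic rim is the easiest feature to recognise. To manufacture a twofold hazard, my errors would have to track prognosis strongly without my knowing the outcomes. Ordinary misreading would more likely shrink the difference.

Next I'd wonder whether one section represents the patient, since patterns can vary within and between metastases. Some cases will be misassigned, but choosing the largest lesion and the longest interface is a consistent rule, and the remaining error should again mostly blur the groups.

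Then there is chemotherapy, which can promote fibrosis and is given to selected patients. Adjusting for it deals with the main imbalance, though not with how well each tumour responded. Response could contribute to the association, which limits any causal claim, but the pattern seen at resection would still carry prognostic information.

None of this gives me reason to withhold the result. I'd write: "Among 67 patients with resected colorectal liver metastases, a pushing growth pattern was associated with shorter survival than a desmoplastic pattern (median approximately 30 versus 60 months; chemotherapy-adjusted hazard ratio 2.0, 95% CI 1.1 to 4.0)." I'd add the group sizes and say that pattern was assessed on one section of the largest metastasis, blind to outcome. The wide interval leaves the size of the effect uncertain, and I wouldn't claim independence from prognostic factors that weren't in the model.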